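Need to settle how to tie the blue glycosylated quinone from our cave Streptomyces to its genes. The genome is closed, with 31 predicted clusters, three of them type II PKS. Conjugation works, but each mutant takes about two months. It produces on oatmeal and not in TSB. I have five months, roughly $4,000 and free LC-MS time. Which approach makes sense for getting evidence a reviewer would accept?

I'd use expression to choose among the three type II PKS clusters, then delete the best candidate's ketosynthase and complement it. Loss and restoration of the compound is what reviewers expect, and five months allows it if you work in parallel.

- In week one, inspect the clusters. Look for glycosyltransferases and deoxysugar genes matching your compound. If only one has these and a complete minimal PKS, provisionally assign it the whole molecule, even if another matches a related quinone's cluster somewhat better, since moderate core gene similarity reflects ancestry more than product. This clue doesn't always hold, so check it by expression and knockout. A whiE-like spore pigment cluster goes to the bottom of the list. Order deletion primers for all plausible candidates now.
- In weeks one to three, run RT-qPCR on each KS alpha gene in oatmeal and TSB, just before and during colour onset. Use three biological replicates, hrdB as a reference and no-RT controls. On agar, growing over cellophane keeps oatmeal out of the RNA prep.
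- By the end of month three, have an in-frame KS deletion, made with roughly 2 kb homology arms. If two clusters remain plausible, knock out both in separate strains simultaneously, since you have no time for a second guess. Keep two or three independent mutants, verified by PCR and sequencing.
- In months four and five, complement with the gene under ermE* in an integrating vector such as pSET152, built while you wait. This should be quicker, as it needs no second crossover.

Compare wild type, mutant, complemented strain and empty vector control in triplicate on oatmeal, matching retention time, accurate mass, MS/MS and UV-visible spectrum. Colour alone won't do. Allow roughly $1,000 for expression and $1,500 for constructs and sequencing, keeping the rest in reserve.

RNA-seq is better if annotation leaves no convincing candidate or you need cluster boundaries, but it remains correlative. If double crossovers stall, single crossover disruption with an internal KS fragment of about 1 kb is faster, though polar and liable to revert. Heterologous expression is also strong evidence, but capturing a whole glycoside cluster is a gamble on this schedule unless you already have a clone.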